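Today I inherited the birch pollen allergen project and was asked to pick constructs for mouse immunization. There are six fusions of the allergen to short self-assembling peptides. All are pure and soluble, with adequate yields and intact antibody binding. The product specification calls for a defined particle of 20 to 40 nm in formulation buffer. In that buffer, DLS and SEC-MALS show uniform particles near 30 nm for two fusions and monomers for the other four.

I should consider whether size is a fair filter. It misleads when the goal is simply a stronger antibody response, because a fusion that appears monomeric in buffer can still outperform unfused antigen in animals. In such a project I would keep the monomers in contention.

Here, though, the product has to be a defined particle, and the measurements were made in the buffer that the specification names. Sizing therefore tests the required property directly. Even excellent titers would not make one of those four monomers an acceptable product, so I have no reason to spend instrument time or mice looking for hidden advantages in them.

I will apply the size requirement as usual and advance the two particle formers. Before dosing, I will confirm size and uniformity on the actual batches. The comparison group will receive unfused allergen with identical domain boundaries, at the same dose and with the same adjuvant. Allergen titers, blocking activity and antibodies against the scaffold will then decide between the two.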